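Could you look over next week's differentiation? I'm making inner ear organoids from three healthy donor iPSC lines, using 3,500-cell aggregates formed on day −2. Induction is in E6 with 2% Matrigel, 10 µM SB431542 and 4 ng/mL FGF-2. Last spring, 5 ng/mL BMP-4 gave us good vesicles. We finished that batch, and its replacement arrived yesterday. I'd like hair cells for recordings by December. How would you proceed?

Calibrate the replacement first, because 5 ng/mL from another lot may have very different activity. Try 0, 0.625, 1.25, 2.5, 5, 10 and 20 ng/mL in one line. On day 3, average three outer epithelial thickness readings per aggregate across roughly ten aggregates per dose. Take the dose closest to 36 µm, allowing about 6 µm either way. Expect it to suit your other donors, but confirm alongside adjacent doses. This target hasn't worked uniformly across labs, so verify otic identity by staining around day 21.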